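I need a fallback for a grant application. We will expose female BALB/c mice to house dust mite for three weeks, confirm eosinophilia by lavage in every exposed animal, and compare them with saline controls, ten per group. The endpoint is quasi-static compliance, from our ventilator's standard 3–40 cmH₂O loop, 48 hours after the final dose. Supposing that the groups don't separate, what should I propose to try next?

Reviewers will wonder whether the exposure took, but your lavage counts will answer that.

I would look at where the measurement begins. A sweep that starts partway along a response curve takes each specimen's existing state as its zero. If those states differ, the sweep can understate the difference between specimens however far it goes.

Your zero is whatever air each lung happens to hold at 3 cmH₂O, which is probably why that loop finds only about a 6% deficit after mite exposure. Ten mice per group will usually miss it, and you might spend months lengthening the exposure to produce an impairment that was already there. Switching to oscillometry would shrink the difference to about 3%.

Propose full-range loops from degassed lungs, and preferably make them the primary endpoint now. Expect compliance about 35% lower, which your groups should detect comfortably, though the figure comes from one laboratory. After the standard loop, keep the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes, and close the airway for another five so that the gas is absorbed. This is terminal. Raise the pressure slowly to 40 cmH₂O, lower it to −10, and use the deflation slope across 3–7 cmH₂O. State in the application that a null partial loop will not be taken as evidence of normal compliance.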